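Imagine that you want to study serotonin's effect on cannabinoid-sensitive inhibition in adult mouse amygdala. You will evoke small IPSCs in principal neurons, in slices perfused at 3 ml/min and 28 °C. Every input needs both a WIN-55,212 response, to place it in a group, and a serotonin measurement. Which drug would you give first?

Automatically putting WIN last sacrifices early identification. In juvenile rat CA1 at 10–12 ml/min and 32 °C, a 2-minute, 1 µM pulse cuts sensitive IPSCs by about 40% and washes out in roughly 5 minutes. Your conditions differ, so test recovery. Give a vehicle pulse, then that WIN pulse, wash for 5–10 minutes, and add a CB1 antagonist. Only WIN should cause a dip, amplitude should recover, and the antagonist should add no more than in WIN-naive slices. If all three hold, classify, wash to baseline, and give serotonin. Otherwise, try washing longer, and give WIN last if that fails.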